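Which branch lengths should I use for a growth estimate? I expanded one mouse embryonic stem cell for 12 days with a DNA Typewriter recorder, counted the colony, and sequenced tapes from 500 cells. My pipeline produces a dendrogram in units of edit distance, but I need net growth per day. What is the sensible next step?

Infer topology and times together, using SciPhy with the origin fixed at 12 days. Failing that, multiply an order-aware UPGMA tree's branches by 12/root height and fit a birth-death-sampling model with times fixed, accepting overconfident intervals. Don't re-date the frozen dendrogram with an editing model: growth can more than double, probably because misplaced cells drag divisions earlier. Estimate the sampling fraction too, as fixing it can bias net growth r. Evidence is limited, so check exp(12r) against your count and ln(2)/r against known doubling times.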